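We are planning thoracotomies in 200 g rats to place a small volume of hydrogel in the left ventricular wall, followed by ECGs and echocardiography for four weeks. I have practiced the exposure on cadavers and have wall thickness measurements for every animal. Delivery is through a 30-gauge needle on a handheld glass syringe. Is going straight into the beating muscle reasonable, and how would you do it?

Yes, inject as usual. Sticking and fatal tearing become a concern when an embedded needle carries electrosurgical current, as in AV node ablation, where a blunt surface tip is preferable. Yours sits on a syringe and carries no current, so nothing cooks tissue onto it.

Enter obliquely, avoid visible coronary vessels, and use your thickness measurements to stay within the wall. Inject slowly, pause, withdraw, and press gently with a swab if it oozes. Outcomes vary across laboratories, so check bleeding and gel retention in your first animals.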